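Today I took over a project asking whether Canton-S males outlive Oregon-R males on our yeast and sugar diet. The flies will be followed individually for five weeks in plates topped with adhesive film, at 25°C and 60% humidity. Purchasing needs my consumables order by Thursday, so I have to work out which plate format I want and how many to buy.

Ordinarily I'd order one set of 48-well plates per week, trusting the extra food to stay moist, but excess moisture is the likelier killer here. Water beads up inside sealed wells, and because strains withstand it unequally, the resulting deaths could invent a lifespan difference. Extra space doesn't fix this and might hurt elderly flies.

I'll order enough 96-well plates to rehouse both strains every Monday, Wednesday and Friday. The case against droplets is only circumstantial, so I'll watch whether death rates rise before each change and ease afterwards.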